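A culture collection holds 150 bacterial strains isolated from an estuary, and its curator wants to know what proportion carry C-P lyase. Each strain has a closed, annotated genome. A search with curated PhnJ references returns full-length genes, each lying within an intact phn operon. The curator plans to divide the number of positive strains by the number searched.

A single marker becomes unreliable when it is counted from short community reads, where fragments of other proteins may match and inflate it. Such counts need checking against several required subunits for abundance, taxonomy and trend.

Here, the matches are whole genes in finished genomes, with their partners beside them, so that ambiguity is absent. The curator should proceed as planned, counting each positive strain once, dividing by 150 and multiplying by 100. The result is the percentage of the collection with the genetic potential to use the pathway.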